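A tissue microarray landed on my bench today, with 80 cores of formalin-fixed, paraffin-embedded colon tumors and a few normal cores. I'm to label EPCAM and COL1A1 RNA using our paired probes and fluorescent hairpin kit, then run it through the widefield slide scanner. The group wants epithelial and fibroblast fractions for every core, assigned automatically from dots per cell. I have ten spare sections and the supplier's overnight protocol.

The scanner software will count any sufficiently bright dot, so I need to get the chemistry right first. This is hybridization chain reaction, and the standard 60 nM of each hairpin can leave nonspecific signal after a night on fixed tissue. Excess hairpins probably adhere or start chains without a probe. On an array, that could inflate positive calls in every core at once.

I could stop the reaction early, but I need bright spots to see through paraffin tissue's autofluorescence, especially in widefield. I'd rather keep the time and drop to 6 nM. That figure comes from one lab, and I don't know how much it will help in colon.

I'll spend seven spare sections finding out. Three get probes and 6, 20 or 60 nM hairpins, three get those doses without probes, and one gets no hairpins so I can see the tissue's own glow. I'll take the lowest dose at which this scanner still reliably finds crypt epithelium and stromal fibroblasts.

For 500 µL at 6 nM, I need 496 µL of amplification buffer and 1 µL from each of four 3 µM stocks. Before mixing, each hairpin gets 90 seconds alone at 95 °C and 30 minutes cooling in the dark while the hybridized slides equilibrate in buffer. I'll coverslip each slide with 100 µL and leave it in a dark box at room temperature for 12 to 16 hours.

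In the morning I'll wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20, counterstain nuclei, quench autofluorescence and mount.

I'll scan an empty channel too, and discard cells that light up there. Then I'll count within dilated nuclei, put cutoffs at each distribution's upper tail, and check the images for sensible shapes and few double positives. These counts are for assigning cell types only. Wherever COL1A1 dots fuse, I'll record integrated intensity.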